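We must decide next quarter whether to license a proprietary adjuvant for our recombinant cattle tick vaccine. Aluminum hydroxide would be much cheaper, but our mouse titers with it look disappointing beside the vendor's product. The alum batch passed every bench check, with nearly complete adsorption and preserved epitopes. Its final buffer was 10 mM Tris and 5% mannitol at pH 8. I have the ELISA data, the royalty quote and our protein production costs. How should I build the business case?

Repeat the alum comparison with near-physiological salt before pricing the difference. Your batch had almost none, and high adsorption does not guarantee potency under those conditions. You could end up paying royalties for an advantage that sodium chloride would narrow.

First, document the ionic strength using I = ½Σcz², where c and z are each ion's concentration and charge. Mannitol adds nothing, so your batch was near 5 mM.

Second, make a replacement containing 140 mM NaCl, 5 mM Tris and 2% sucrose at pH 8 after all components, including the gel, are combined. PBS is a reasonable second candidate, though its phosphate competes for binding sites.

Third, repeat your bench checks in these buffers and look for precipitation. A fall to 70–80% adsorption is tolerable, but very little binding is a warning. Fix the mixing and standing times, and confirm that particle size is reproducible.

Fourth, immunize mice at low, middle and high antigen doses in tenfold steps, with the same aluminum amount in every alum group. Run the vendor's product and protein alone alongside them. Should money restrict you to one alum recipe, choose Tris with NaCl. Otherwise, add a matched salt-free version, since the evidence for this effect is sparse and your protein may behave differently.

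Fifth, measure antibodies after the prime and each boost, adding a functional readout if you have one. Pick the alum recipe by its responses across doses. A tie with the vendor after two injections may not persist after three, so pay attention to the schedule you intend to sell.

Finally, estimate the antigen dose and number of injections each adjuvant needs to reach your target response. Cost per course is the number of injections multiplied by the combined antigen, adjuvant, royalty and administration cost per injection. Make any license conditional on confirming the advantage in cattle against the alum formulation you selected.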